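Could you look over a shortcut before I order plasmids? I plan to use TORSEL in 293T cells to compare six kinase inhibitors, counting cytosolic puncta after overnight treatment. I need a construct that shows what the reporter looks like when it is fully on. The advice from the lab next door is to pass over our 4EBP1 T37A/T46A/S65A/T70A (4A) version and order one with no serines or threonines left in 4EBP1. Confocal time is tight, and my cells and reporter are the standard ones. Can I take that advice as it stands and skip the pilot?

Order the construct they recommend, but keep the pilot. In 293T cells, the cytosolic 4A reporter gains puncta under Torin1 whether expression is low, medium or high, so untreated 4A sets the top of your scale too low. Changing every 4EBP1 serine and threonine to alanine gives constitutive puncta and removes the Torin1 response. However, labs differ in what they see with 4A, which makes a check worthwhile even in a standard setup.

Here is the plan I would follow.

1. Make sure the order includes the four major sites along with all the other serines and threonines. A construct that keeps those four sites responds like wild type.
2. Transfect wild-type, 4A and fully mutated reporters side by side. Add Y54A/L59A for your off control, since it cannot bind eIF4E and stays diffuse even under Torin1.
3. Give each construct vehicle or 50 nM Torin1 for 12 hours.
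4. Compare cells of matched fluorescence, recording puncta per cell and the percentage of cells with more than ten puncta.
5. Confirm that wild type responds and that the full mutant is punctate in both conditions. You could accept 4A only if it equalled Torin1-treated wild type both with and without the drug.

When you move on to your six inhibitors, keep any that raise puncta in both wild-type and 4A cells. Torin1 does the same, so that pattern is no reason to call a compound an artifact. A flat result in the full mutant won't prove the mechanism either, because a saturated reporter has no room to rise. Confirm each active compound by blotting endogenous phospho-S6K and phospho-4EBP1.

Book one imaging session for the pilot, and build the comparison around the full serine/threonine mutant.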